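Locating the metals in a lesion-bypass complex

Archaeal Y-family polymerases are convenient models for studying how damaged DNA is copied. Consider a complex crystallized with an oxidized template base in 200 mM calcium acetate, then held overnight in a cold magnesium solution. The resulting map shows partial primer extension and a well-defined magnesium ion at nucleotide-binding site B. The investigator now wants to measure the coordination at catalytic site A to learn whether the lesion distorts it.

The ion must be identified before its bond lengths can be interpreted. Calcium from crystal growth can remain the main occupant of site A, and its oxygen distances of 2.3-2.5 Å could be mistaken for a distortion of magnesium's usual 2.1 Å. Site B offers no assurance because it can exchange separately. Primer extension shows only that catalysis occurred sometime before freezing.

Model site A initially as 0.7 calcium and 0.3 magnesium. Refine under loose geometric restraints, limiting the summed occupancy to one and keeping B-factors similar to those of the ligands. Treat site B and the product independently, and confirm that other starting ratios converge.

Next, refine a calcium-only model. At a filled site, its occupancy p implies a calcium fraction near (18p − 10)/8. An anomalous peak supports calcium, whereas a missing peak matters only when sulfur or phosphorus is detectable.

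Evidence for such retention is limited, and an archaeal enzyme may exchange completely. If calcium does persist, crystals grown without it offer a cleaner test of the lesion's effect.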